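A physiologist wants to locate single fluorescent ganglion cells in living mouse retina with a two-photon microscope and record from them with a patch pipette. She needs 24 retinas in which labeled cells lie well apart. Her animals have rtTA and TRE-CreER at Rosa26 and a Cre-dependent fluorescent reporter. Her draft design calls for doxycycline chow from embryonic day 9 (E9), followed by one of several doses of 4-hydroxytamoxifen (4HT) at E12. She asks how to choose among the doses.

Move the start of doxycycline to about E3, counted from the plug, before comparing any doses.

**Question 1. Why feed doxycycline nine days before recombination is wanted?**

The Tet promoter can lose its ability to respond if it sits idle through early development, probably because it is epigenetically silenced. After about E5, doxycycline induces CreER in few cells or none. Her E9 design could therefore give dark retinas at every 4HT dose, however good the microscope. Starting at E2–E4 preserves enough responsive cells for sparse labeling. Starting at conception allows some recombination before 4HT is given.

**Question 2. How should she run the pilot?**

She should provide chow containing 1.75 mg/g doxycycline, or water containing 1 mg/mL, from E3 through E13. Neither is a proven optimum. Keeping that schedule constant, she gives each dam one intraperitoneal injection at E12 and varies the 4HT dose between litters. She adds litters given doxycycline alone to reveal background, and litters given doxycycline from conception plus 4HT to show that labeling works. She then grades each retina as blank, sparse (1–50 cells) or denser, and picks the regimen that most often yields isolated cells. Reporters can differ a thousandfold in sensitivity, so she cannot borrow another reporter's dose. Evidence for the window is also thin, and a late-start group would let her check it in her own mice.

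**Question 3. How should she act on the results?**

She divides 24 by the usable fraction and collects at least that many retinas from several litters. A fraction of 0.6 would require 40. Roughly a third may be blank even when the regimen works. Widespread blanks call for checking the doxycycline start before adding 4HT. Labeling without 4HT calls for less doxycycline or an E4 start. Finally, she should inspect any patches without assuming that each arose from one recombination event, since they may mark early clones that remained inducible.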